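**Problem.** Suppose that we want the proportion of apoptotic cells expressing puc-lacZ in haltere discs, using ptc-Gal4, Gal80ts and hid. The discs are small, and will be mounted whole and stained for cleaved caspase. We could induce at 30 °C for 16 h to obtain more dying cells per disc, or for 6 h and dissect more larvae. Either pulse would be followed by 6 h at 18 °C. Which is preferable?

**Solution.** The options differ in how far injury progresses before a marker is read. Advanced damage can remove markers, turning extra casualties into false negatives. Thus, in mice with fluorescent synuclein, demanding the customary phosphorylation stain misses some deposits in dying cells, an association still unexplained.

Here the longer pulse may yield many apoptotic cells that have lost their reporter, understating JNK activation. This happens in wing discs, where mainly survivors stay labelled, and should be suspected in halteres.

Choose 6 h and keep the recovery. In wings, that pulse alone induces little reporter, whereas 6 h more reveals it in dying and surviving cells. Verify the haltere timing with recoveries of 0, 6, 12 and 24 h.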